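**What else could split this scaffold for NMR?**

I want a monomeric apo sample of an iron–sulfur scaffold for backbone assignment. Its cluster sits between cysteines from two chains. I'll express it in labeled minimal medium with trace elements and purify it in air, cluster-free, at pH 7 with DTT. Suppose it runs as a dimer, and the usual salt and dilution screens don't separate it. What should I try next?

**Best answer**

You're treating "I haven't added the ligand" as meaning that the site is vacant. A tight site can scavenge a ligand or substitute from its surroundings and behave as though you had supplied one. The human channel TRPM2 offers a comparison: it stays inactivated in nominally calcium-free solution, probably held by residual calcium, and partly recovers with a stronger calcium binder.

In your preparation, zinc or another metal from the medium could fasten the two chains together without giving any color. Salt and DTT could leave that link intact, and you'd wrongly decide that no monomer exists.

An entirely dimeric, cluster-free scaffold can have a monomeric apo state, with stray metal the probable explanation. Try 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature, and don't assume a quick EDTA wash is equivalent. Compare sizes at equal concentrations. Before labeling any monomer "apo", check that a folded mutant with its bridging cysteines replaced by alanine is also monomeric. Then remove the chelator and confirm that anaerobic cluster add-back turns some stripped wild type into colored dimer.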